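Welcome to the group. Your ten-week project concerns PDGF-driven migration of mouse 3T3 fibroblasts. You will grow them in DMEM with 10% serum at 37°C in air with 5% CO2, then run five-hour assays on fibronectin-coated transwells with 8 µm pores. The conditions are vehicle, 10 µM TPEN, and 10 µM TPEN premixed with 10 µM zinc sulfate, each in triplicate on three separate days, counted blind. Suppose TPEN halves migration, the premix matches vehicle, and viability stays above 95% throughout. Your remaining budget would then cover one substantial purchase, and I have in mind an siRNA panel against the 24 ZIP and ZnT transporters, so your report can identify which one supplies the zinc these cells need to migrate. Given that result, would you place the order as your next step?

Viability above 95% makes cell death a poor explanation for the halved migration, and five hours is too short for proliferation to account for it. Blind counts on three days make scoring bias or chance unlikely. The normal migration with the premix also argues against toxicity of the TPEN molecule unrelated to chelation.

The harder issue is what that premix says about zinc. Free TPEN crosses the fibroblast's membranes and meets several metals. It binds zinc tightly, but also binds ferrous iron strongly and copper more tightly still. Loss of either could plausibly slow migration, through iron-dependent or copper-dependent enzymes. Premixed TPEN arrives with its binding site occupied, so it cannot readily take up iron, and even the favorable exchange for copper may be slow. The premix could therefore match vehicle whichever metal the cells need. It shows that the effect requires unoccupied chelator, without showing that zinc was the thing lost. Premixing with other metals would share much of that ambiguity.

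Even if zinc is responsible, TPEN can draw on metal already inside the cell, so the result need not point to any one supply route. A panel of 24 partly redundant transporters, some of which also carry iron or manganese, could give either blanks or misleading hits, with no money left to resolve them.

The order should wait. Zinc remains a reasonable candidate, but it is quite certain that these three conditions do not establish it. The next step is an inexpensive add-back experiment: treat with TPEN, wash it out, and assay migration in metal-depleted medium with calcium and magnesium restored, supplying zinc, iron or copper separately at low concentrations. Include a washed arm with no added metal, since spontaneous recovery would make the comparison uninformative. Buy the panel only if zinc selectively restores migration.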